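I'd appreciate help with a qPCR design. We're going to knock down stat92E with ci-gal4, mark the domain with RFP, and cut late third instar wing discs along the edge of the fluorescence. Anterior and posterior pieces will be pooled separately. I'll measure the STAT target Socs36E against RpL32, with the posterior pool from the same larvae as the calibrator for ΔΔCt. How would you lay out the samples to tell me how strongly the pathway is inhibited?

You need four kinds of sample: anterior and posterior pieces from knockdown larvae, and both pieces from driver-only larvae raised with them.

Your proposed calibrator is affected by the experiment. Active JAK/STAT keeps its ligand Unpaired in check, and anterior stat92E RNAi lets upd expression rise. Posterior cells respond with above-normal signalling, and some switch to wing fate. Calibrating against them would make inhibition look stronger than it is.

Collect independent pools of all four kinds at the same stage. For each, calculate ΔCt = Ct(Socs36E) − Ct(RpL32). Then, separately for each compartment, calculate ΔΔCt = knockdown ΔCt − control ΔCt. Relative expression is 2^(−ΔΔCt), given near-perfect amplification efficiency. Stain a few intact discs for Nubbin to see any ectopic wing you would be pooling.

If you want material without that tissue, substitute UAS-domeΔCYT at 25 °C, and verify with 10xSTAT-GFP that this probably milder inhibitor lowers anterior signalling. Give the anterior-versus-control-anterior value as your measure of inhibition, and the posterior value as a separate result.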